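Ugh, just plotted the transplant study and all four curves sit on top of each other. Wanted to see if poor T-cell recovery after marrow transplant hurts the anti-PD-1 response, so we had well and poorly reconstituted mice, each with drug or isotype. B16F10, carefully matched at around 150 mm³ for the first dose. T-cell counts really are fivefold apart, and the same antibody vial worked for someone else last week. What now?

I'd change the tumor model. B16F10 at 150 mm³ barely responds to anti-PD-1 even in normal mice, so there was no benefit for poor reconstitution to take away. Your well reconstituted mice not separating from isotype is the giveaway. The hypothesis remains untested, and the antibody is probably fine.

Assuming these are B6 mice, try MC38. Implant about 5 × 10⁵ cells and give 200 µg anti-PD-1 intraperitoneally twice weekly for two to three weeks. Labs differ on how well larger tumors respond, so try randomizing at both 50 to 80 and 100 to 200 mm³. Aim for a clear but partial response, since just-palpable MC38 can respond even with very few T cells. If you need B16, start around day 3 and add GVAX, accepting that you would then be testing vaccine priming too.

Before committing another full cohort, pilot drug against isotype in untransplanted and well reconstituted mice, about eight per arm. If neither responds, try another tumor stock or earlier dosing. If only the untransplanted mice respond, the transplant itself is limiting, so allow longer recovery, typically at least eight to twelve weeks. Include poorly reconstituted mice to see which size separates the hosts. If none does, pilot 12 Gy locally plus cisplatin (4 mg/kg intraperitoneally) in all arms at 100 to 150 mm³, starting antibody two days later and checking tolerability after transplant. This may expose the deficit, probably by releasing antigen and making T-cell expansion limiting, though your conclusion would then concern blockade after chemoradiotherapy. Then repeat your four arms with an untransplanted pair, powering for the interaction between reconstitution and treatment.

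If any current mice remain, collect tumors and draining nodes for absolute CD8 counts, split by donor and host if you have congenic markers. Count PD-1-positive cells separately, since bystanders can keep tumor totals normal. That will show whether your fivefold difference actually reaches the tumor.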